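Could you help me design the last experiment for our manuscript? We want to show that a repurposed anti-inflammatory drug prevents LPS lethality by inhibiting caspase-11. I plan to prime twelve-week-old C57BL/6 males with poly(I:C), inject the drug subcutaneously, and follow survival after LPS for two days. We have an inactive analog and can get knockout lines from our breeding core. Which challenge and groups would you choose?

The usual choice is a challenge mild enough for most *Casp11*−/− mice to survive, and its flaw is that *Tlr4*−/− mice survive it too. Your drug could look excellent simply by blocking TLR4. Priming might be incomplete, or death might need both pathways regardless, but neither explanation is settled. Either way, TLR4 is required below about 25 mg/kg LPS, so I would proceed as follows.

**Set the challenge.** Give low-molecular-weight poly(I:C) intraperitoneally at 10 mg/kg. After a seven-hour interval, give 25 mg/kg LPS in PBS the same way. Your aim is a dose that overwhelms primed mice with no TLR4 at all.

**Check it in your animals.** We know this threshold for a single C57BL/6 colony and schedule, so ask the core for a few matched wild-type, *Tlr4*−/− and *Casp11*−/− males. Proceed if the first two groups dependably reach humane endpoints, even on different days, and the third does better than wild type. If the *Tlr4*−/− group recovers, alone or with the wild types, step the dose up and try again. Should no dose satisfy those conditions, leave survival out of your argument about the target.

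**Plan for few survivors.** Only around 25% of mice lacking caspase-11 live through this challenge. Give your statistician that expectation, and resist cutting the LPS to get a more striking figure.

**Use six arms.** Assign wild-type and *Tlr4*−/− mice each to drug, analog or vehicle. Benefit in the knockouts is your evidence that the drug does something besides block TLR4.

**Extend your two-day window.** TLR4 still makes death come sooner, so a mouse alive at 48 hours may only be declining more slowly.

**Test the enzyme directly.** The mice cannot tell you which other protein the drug hits. Schedule a caspase-11 binding or activity assay, and book the dose pilot first.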